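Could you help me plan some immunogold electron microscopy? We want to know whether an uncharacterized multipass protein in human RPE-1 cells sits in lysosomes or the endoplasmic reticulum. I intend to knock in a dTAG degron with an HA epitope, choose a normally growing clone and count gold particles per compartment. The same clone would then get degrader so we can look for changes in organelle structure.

Prepare two lines for sectioning. Gold particles will locate your fusion precisely, but neither resolution nor healthy growth tells you whether the native protein goes there. Misplacement despite normal growth is known for one putative Toxoplasma transporter bearing mAID-3HA, at an end that tolerates small epitopes. Its cause is unknown, and it may or may not extend to dTAG or human cells, so test your own construct.

1. Make a separate knock-in carrying only a small epitope at the same terminus.
2. Process it alongside the degron clone without degrader, matching confluence and cell-cycle stage.
3. Compare labeling with markers for both compartments. Also take long fluorescence exposures to look for faint pools.
4. Validate depletion separately. Confirm normal untreated growth and shape, efficient protein loss, rescue with a degron-free copy and the same defect after an independent knockdown.

If the distributions agree, report the shared location, remembering that both proteins are tagged. If they differ, use the small epitope for your working assignment, try another tag position if doubt remains, and reserve the validated dTAG clone for the depletion experiments.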